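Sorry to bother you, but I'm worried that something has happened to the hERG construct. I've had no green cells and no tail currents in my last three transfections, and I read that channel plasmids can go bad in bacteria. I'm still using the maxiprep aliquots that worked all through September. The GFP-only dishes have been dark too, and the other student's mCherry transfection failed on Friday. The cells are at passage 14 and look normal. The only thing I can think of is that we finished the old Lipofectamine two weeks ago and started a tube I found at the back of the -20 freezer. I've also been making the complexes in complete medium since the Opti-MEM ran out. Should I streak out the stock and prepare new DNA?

No, you don't need new DNA. Your hERG construct is very likely fine, because the same maxiprep worked in September and the GFP and mCherry transfections are failing too. Channel plasmids can rearrange while growing in bacteria, but that doesn't happen in frozen DNA aliquots.

You have already spotted the two likely causes, and both may be contributing. Lipofectamine belongs at 4 °C and can lose activity when frozen, so that tube of unknown age is my first suspect. Serum also interferes with complex formation, although it is fine on the cells afterward.

Here is what I would do:

1. Get fresh Lipofectamine, or borrow some that is working in another lab.
2. Make the complexes in Opti-MEM or plain DMEM without serum or antibiotics. For a 35 mm dish at 70 to 80% confluence, start with 2 µg of DNA and 5 µL of Lipofectamine 2000, each diluted in 125 µL. Combine them, wait 10 to 20 minutes, and add dropwise. If you use Lipofectamine 3000, include the P3000 reagent.
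3. Test GFP alone in four dishes, using the good and freezer reagents, each with serum-free and complete medium for complexing. The next day's fluorescence will show which change mattered.
4. Include a hERG dish with good reagent and serum-free complexes, so you can patch at 24 to 48 hours if it works.

If even the best condition is dark, check the microscope lamp and filters with a known fluorescent sample, then thaw fresh cells and test for mycoplasma. PEI or calcium phosphate will do for HEK cells if you can't get Lipofectamine quickly.

Only if green cells return without tail currents would I check your recording solutions and then digest or sequence the plasmid. In the meantime, label the freezer tube as suspect and tell the other student, who may have the same problem. It was a sensible thing to ask, and your GFP controls have saved you a maxiprep.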